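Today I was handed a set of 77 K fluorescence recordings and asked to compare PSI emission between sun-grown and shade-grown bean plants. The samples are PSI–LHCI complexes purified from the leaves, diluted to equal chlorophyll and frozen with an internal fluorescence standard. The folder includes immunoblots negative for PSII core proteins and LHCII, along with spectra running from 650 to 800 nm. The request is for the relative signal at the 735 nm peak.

These are purified complexes with no detectable PSII. In whole leaves, I would worry about PSII's long emission tail, which runs under the PSI band and outlasts it. I would then look for the Fv/Fm minimum near 750 nm and fit the leftover PSII contribution using the Fm spectrum. Here there is no PSII to supply that tail, and leaving the peak would only cost signal.

I will subtract the buffer blank, normalise to the internal standard and compare replicate intensities at 735 nm, as requested.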